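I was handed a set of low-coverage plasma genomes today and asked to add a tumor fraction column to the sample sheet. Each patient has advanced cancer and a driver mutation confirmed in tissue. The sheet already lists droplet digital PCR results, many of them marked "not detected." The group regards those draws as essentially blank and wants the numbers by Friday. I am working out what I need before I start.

Those "blanks" were each judged at a single locus. Some could hold plenty of tumor DNA, so I cannot cap them at twice the PCR detection limit.

Nor can I assume ichorCNA's baseline. It may stick around 5% despite careful tuning, or drop under 3%, even to zero with tumor DNA present.

I will therefore request healthy samples outside our normal panel and patient draws with independent evidence of low burden, which may score higher. Processed identically, they will define our floor. Anything comfortably above it stays in as plausible tumor signal, whatever the PCR said.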